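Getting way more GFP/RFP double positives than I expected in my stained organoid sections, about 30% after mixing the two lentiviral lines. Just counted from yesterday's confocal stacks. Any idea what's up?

My best bet is that overlapping cells are being scored as one, especially if you counted on projections. In order of likelihood:

1. Neighboring cells overlap. Recount about 50 double positives in single planes at 1 Airy unit, using DAPI and orthogonal views. If the colors separate, score by nucleus from now on.
2. The stain or channels cross over. Suspect this if one color is a proportional copy of the other. Use primaries from different hosts (such as chicken anti-GFP and rabbit anti-RFP), highly cross-adsorbed secondaries and sequential scanning. Even then, an occasional rabbit anti-RFP also binds EGFP, so check this first if nearly every green cell is red.
3. Virus carried over. If you mixed within a few days of transduction, cells may really have both reporters. Wash well and passage the lines separately twice before mixing.
4. Dead cells are autofluorescing. Exclude luminal debris and cells with fragmented nuclei.

If the recount doesn't settle it, stain sections of each unmixed line with the full antibody mix and image at identical settings. Double positives there point to an artifact or an already contaminated line. If the GFP-only line is red only when anti-RFP is included, switch antibodies or, provided each cell carries just one reporter, score every green cell as the GFP line. Those sections also give you your thresholds, which matters because a low cutoff alone can inflate the count.

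As a fallback, dissociate the mixed organoids and check native fluorescence by flow, gating on live singlets. If the double positives persist, they're probably real, and I'd sort fresh single-color lines.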